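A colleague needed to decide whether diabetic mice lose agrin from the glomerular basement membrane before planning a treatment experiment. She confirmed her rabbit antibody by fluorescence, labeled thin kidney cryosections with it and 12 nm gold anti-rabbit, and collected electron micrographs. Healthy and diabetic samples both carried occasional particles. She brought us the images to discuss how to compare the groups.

Counting gold after two-layer labeling is routine, but here low counts may reflect poor entry into dense matrix, despite good fluorescence. They cannot settle whether agrin is lost. She should relabel fresh sections with rabbit primary, unconjugated goat anti-rabbit IgG, and finally gold anti-goat, blocking with IgG-free BSA and washing between layers. The bridge may reach buried primaries and give the gold more accessible sites. Evidence for the gain is only qualitative, so she should check particles per membrane length against two-layer, no-primary and no-bridge sections before comparing animals.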